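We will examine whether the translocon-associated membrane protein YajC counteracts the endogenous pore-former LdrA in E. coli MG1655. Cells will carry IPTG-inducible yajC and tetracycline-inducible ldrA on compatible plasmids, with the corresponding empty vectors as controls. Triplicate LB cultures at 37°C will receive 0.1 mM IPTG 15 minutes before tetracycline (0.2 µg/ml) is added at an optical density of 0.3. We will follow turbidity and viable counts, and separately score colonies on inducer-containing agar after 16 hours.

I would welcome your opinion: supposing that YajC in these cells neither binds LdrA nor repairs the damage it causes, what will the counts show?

I start by asking whether YajC could appear protective without touching LdrA or its damage. The obvious route is that making a second membrane protein reduces LdrA production or insertion. To rescue colonies, that competition would have to hold LdrA below its toxic level for many generations. YajC is a small, single-pass protein, induction is moderate, and a 15-minute head start is less than one doubling. Extra YajC alone also should not create or disable many translocons. A slight delay is conceivable, but lasting rescue seems unlikely, particularly if the YajC-only culture grows normally.

Next I consider the inducer. Tetracycline at 0.2 µg/ml is severalfold below the usual inhibitory concentration for MG1655, so it may slow growth a little, equally in the matched controls. YajC can associate with the AcrB efflux pump, which makes me wonder about weakened induction. However, extra copies of an accessory subunit do not supply more pumps, and TetR responds to very little drug. Efflux would need to rise substantially, and I see no good reason to expect that.

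Finally, 16 hours on inducer selects for cells with a broken ldrA construct. These should be a small minority in both strains, giving scattered colonies at low dilutions. They would not resemble protection across the population.

Under your supposition, I expect the counts to show no meaningful rescue. After tetracycline addition, viable counts should stall or fall about equally with yajC and with its empty vector, while cultures lacking ldrA keep growing. Turbidity may simply plateau, because damaged cells still scatter light. On inducer agar, both ldrA strains should plate with similarly poor efficiency, probably orders of magnitude below the controls, with a few escape colonies. If substantial rescue did appear, I would check LdrA levels before calling it direct antagonism.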